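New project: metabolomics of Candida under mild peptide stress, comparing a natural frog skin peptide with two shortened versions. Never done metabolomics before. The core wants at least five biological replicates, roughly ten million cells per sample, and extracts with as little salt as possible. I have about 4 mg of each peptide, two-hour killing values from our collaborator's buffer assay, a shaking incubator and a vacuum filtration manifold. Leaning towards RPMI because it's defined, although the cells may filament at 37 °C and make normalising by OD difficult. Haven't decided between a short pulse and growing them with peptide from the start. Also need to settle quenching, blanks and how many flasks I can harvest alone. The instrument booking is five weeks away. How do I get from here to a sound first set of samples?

Start by finding each peptide's dose in your actual medium and at your harvest density, because buffer killing values can be far off in RPMI. Shortening a peptide can change its salt tolerance, so one correction factor may leave one culture unstressed and stop another growing. I'd use MOPS-buffered RPMI at 30 °C to limit filaments and a 30-minute pulse, since continuous exposure mixes stress with growth differences. Switch to YNB with glucose if filaments persist.

- In weeks one and two, titrate each peptide in small volumes, in twofold steps from below its buffer killing value to about 100 µM, aiming for about 20% slower growth and over 90% viability. Budget peptide carefully: five 5 mL cultures at 32 µg/mL use 0.8 mg.
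- In week three, send the core a pilot. Treat 5 mL at two million cells per mL, filter, rinse for a few seconds with culture-temperature water, and plunge the filter into 40:40:20 acetonitrile, methanol and water at −20 °C, ideally within 30 seconds. Bead-beat, spin and store at −80 °C. Avoid quenching in aqueous methanol before filtering, which causes leakage.
- In week four, collect six independent replicates, each split between vehicle and the three peptides. Twelve flasks a day is manageable alone with dosing staggered five minutes apart in random order.
- Keep week five spare for repeats.

Include cell-free medium taken through filtration, solvent blanks and a pooled QC sample. Normalise to cell counts or pellet protein, and check propidium iodide uptake in parallel, because leaky membranes can masquerade as metabolic change.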